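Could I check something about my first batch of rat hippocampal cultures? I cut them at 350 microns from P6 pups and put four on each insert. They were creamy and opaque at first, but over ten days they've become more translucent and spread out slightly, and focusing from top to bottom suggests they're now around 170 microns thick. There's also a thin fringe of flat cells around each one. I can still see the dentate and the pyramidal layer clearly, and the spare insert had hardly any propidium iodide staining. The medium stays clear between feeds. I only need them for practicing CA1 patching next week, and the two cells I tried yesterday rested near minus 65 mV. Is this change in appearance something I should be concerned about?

No, that's how healthy interface cultures should look at ten days. They turn translucent as the tissue damaged by cutting is cleared, and settling from 350 microns to around 150 to 200 is normal. The fringe of flat cells is mostly glia growing onto the membrane. With clear layers, hardly any propidium iodide staining and cells resting near minus 65 mV, they should be good for next week.

Keep doing what you're doing, feeding every two to three days with about 1 ml under each six-well insert and no medium on top of the slices. They may thin a little more. You'd only need to worry if they turned white and opaque again, lost their layers or developed holes, or if the medium went cloudy.

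For patching, cut out one slice with a margin of membrane and hold it down in the chamber by that margin. If you use a sterile blade and forceps in the hood, the other three can go back in the incubator. Give it 10 to 15 minutes in carbogenated ACSF flowing at about 2 ml per minute, and expect an hour or two of good recording. Pipettes of 3 to 5 megohms work well in CA1. Check your ACSF osmolarity against the culture medium, since a large drop can make cells swell.

The main difference from acute slices is the glial layer that forms over the surface and can foul your tip. Go through it with firm positive pressure, ease off as you approach the soma, and release when you see a dimple. Use a fresh pipette for each attempt.

These cultures also develop extra recurrent connections, so large spontaneous events and occasional bursts are common, especially with inhibition blocked. If they get in the way, raise both calcium and magnesium in the ACSF to 4 mM, or cut between CA3 and CA1 if you're stimulating the Schaffer collaterals.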